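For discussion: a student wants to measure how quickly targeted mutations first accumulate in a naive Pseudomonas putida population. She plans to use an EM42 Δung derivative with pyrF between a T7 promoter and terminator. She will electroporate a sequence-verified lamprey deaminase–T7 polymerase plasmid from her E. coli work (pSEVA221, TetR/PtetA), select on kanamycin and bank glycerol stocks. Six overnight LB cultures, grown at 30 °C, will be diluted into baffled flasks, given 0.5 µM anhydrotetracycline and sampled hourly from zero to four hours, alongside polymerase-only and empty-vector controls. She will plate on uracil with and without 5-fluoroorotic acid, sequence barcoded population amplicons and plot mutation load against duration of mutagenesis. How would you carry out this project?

Plotting load against duration assumes that mutagenesis begins when the inducer goes in, so I would examine that alongside the readout. The host is suitable, since deleting ung preserves deaminated cytosines, and the terminator helps confine activity to pyrF. Resistance to 5-fluoroorotic acid may lag while existing PyrF is diluted out, but sequencing does not depend on phenotype. Sequencing errors will limit early sensitivity, although the control strains should show that floor.

The weaker point is the expression cassette. Tight TetR/PtetA repression in E. coli does not guarantee tight repression in P. putida, where repressor production and promoter strength can differ, and sequence verification cannot test this. Labs report differing results in this host, and some Tet designs do remain inducible. Even a little processive deaminase–polymerase fusion could leave permanent mutations in a host lacking uracil excision. Colony growth, banking and overnight culture allow roughly thirty or more generations for that, compared with only a handful during the experiment.

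The population could therefore be substantially mutated at time zero, with early variants shared by all six cultures through the stock. Polymerase-only and empty-vector controls would look clean because neither contains the deaminase. The zero-hour sample would reveal the load, but subtracting it would not restore a naive population. She could obtain a smooth curve describing further mutation in cells already exposed for days.

I think leakage is a serious risk, though I cannot predict its size, so I would add one qualifying step before banking. Take fresh fusion transformants through the intended growth history without inducer, comparing resistance and amplicon load with the polymerase-only strain at the earliest opportunity and after overnight culture. If both stay at background, she can proceed as planned. If they rise, she should move the fusion to a more tightly controlled cassette that passes the same test in P. putida, then run the time course from new transformants.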